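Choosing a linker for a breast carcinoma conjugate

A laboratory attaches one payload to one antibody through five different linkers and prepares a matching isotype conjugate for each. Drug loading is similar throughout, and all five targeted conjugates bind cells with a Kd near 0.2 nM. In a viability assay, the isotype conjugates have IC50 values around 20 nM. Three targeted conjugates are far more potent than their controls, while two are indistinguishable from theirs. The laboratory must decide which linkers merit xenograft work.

Advance the three conjugates that beat their controls, and set the other two aside. The ordinary selectivity comparison is sound for this panel.

That comparison becomes unreliable when a candidate's Kd lies well above the concentration at which the isotype kills. Cells then die from nonspecific uptake or free payload while the target is mostly empty. A moderate-affinity antibody can consequently appear useless in culture and still give the best tumor control, and it should be advanced on specific binding and internalization.

To tell the cases apart, calculate C/(C + Kd) at the isotype's IC50. Here every conjugate binds at 0.2 nM, giving 20/20.2, or 99% occupancy. The two failures had ample opportunity to deliver payload through the antigen. Their lack of selectivity suggests a linker problem, such as poor release inside the cell or premature release into the medium.

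Test the three selected conjugates in mice at equimolar doses with their isotype controls. Lower the dose in roughly threefold steps, observe regrowth for six to seven weeks, and weigh durability against tolerability.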